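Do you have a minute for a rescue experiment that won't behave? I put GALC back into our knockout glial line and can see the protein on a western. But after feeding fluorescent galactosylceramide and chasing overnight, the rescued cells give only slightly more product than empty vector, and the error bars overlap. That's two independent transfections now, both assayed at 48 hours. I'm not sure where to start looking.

I'd start with the fraction of cells transfected. A few high expressers can give a convincing western, while your lipid assay averages the whole dish. Stain for GALC or cotransfect GFP, and measure lysate activity with HMU-beta-galactoside at acidic pH, comparing parental, empty-vector and rescued cells.

If only a minority are positive, sort or select them. Lentiviral expression at a modest level is the best fallback.

If plenty are positive but activity is low, sequence the construct and try it untagged, since a tag can disrupt the signal peptide or folding. Check your blot too: the roughly 80 kDa precursor is cleaved into 50 and 30 kDa fragments in lysosomes, so precursor alone suggests poor delivery, provided your antibody recognizes the fragments. LAMP1 costaining will help confirm that.

If lysate activity is restored, suspect the feeding assay, especially if parental cells also barely beat the knockout. Short-chain probes can recycle out before reaching lysosomes, so load about 5 µM as a BSA complex and compare 4, 8 and 24 hour chases. Extract the chase medium too, since products, at least with NBD, can largely leave the cells overnight and hide a real rescue. Count fluorescent fatty acid, sphingomyelin and glucosylceramide as product, since released ceramide gets cleaved or reused, and express the sum as a fraction of total fluorescence in cells plus medium. Glucosylceramide can hide under the galactosylceramide parent, but borate-treated TLC plates separate them.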